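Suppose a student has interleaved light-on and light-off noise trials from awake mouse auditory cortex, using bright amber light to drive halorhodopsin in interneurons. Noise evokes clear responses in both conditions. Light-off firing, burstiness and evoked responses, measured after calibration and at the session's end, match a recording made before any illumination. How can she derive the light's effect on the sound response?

Let R be the original response, D any lasting change, and L the light's immediate effect. After subtracting pre-sound firing, off = R + D and on = R + D + L. Thus on − off = L, which conceals D and describes whatever state the cortex has reached.

That matters when strong halorhodopsin silencing abolishes sound responses and leaves lasting bursts. Evidence for this is thin and differs between labs, so check each preparation against its pre-light recording.

Hers matches, making D approximately zero, and responses survive illumination. She should report the ordinary on-minus-off difference.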